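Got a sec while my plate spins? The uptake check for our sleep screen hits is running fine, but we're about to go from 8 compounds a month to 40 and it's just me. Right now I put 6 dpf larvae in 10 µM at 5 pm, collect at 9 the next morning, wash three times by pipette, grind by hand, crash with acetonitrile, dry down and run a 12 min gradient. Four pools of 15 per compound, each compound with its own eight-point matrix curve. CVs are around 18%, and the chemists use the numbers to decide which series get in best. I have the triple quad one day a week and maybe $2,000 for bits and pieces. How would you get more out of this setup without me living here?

I'd shorten the gradient and combine extracts after exposure. Forty compounds currently means 480 injections, or 96 hours, so instrument time is your first limit.

Use a 3 to 4 minute cycle on a 50 × 2.1 mm C18 at about 0.6 mL/min. Keep dosing separately, but mix extracts from three or four compounds and run one mixed matrix curve per group. Ten compounds a week then takes about 60 injections with blanks and QCs, or four hours, leaving time for tuning. Keep isomers and possible parent/metabolite pairs apart, and run weak signals alone, since mixing dilutes them.

Spend the money on the column, mesh-bottom well inserts and a used bead mill. Wash whole inserts through three cold baths, homogenize directly in acetonitrile containing internal standard, spin, dilute with water and inject. Keep the dry-down only for compounds that need the sensitivity, and freeze a big batch of blank matrix for curves.

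An 18% CV is fine for spotting twofold differences, so three pools of ten should do. Include one reference compound weekly, and save bath samples to check whether poor uptake is really poor solubility or stability.

Larvae this age can clear drugs, and levels may fall overnight even in a steady bath, so a series that gets in well could rank low by 9 am. This varies between compounds and labs, so check one compound per series at 1 hour too. Keep overnight alone if the rankings agree, and otherwise give the chemists both time points.

Before switching methods, rerun four old compounds spanning your range to check that the ranking holds. If it's still too much, ask the chemists for three representatives per series.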